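Results that rest on one fallible step can be unanimous and wrong.

Protein export is often timed by unhooking fluorescent cargo inside cells. Prolonged starvation can delay this assay while others read normal, possibly by slowing the unhooking. Further cargoes on the same hook would share that doubt.

Likewise, a mutation carried by every selected clone from a library looks repeatedly successful. It may be neutral, inherited from one variant that was already dominant, possibly after an amplification bottleneck. The clones then amount to one observation.

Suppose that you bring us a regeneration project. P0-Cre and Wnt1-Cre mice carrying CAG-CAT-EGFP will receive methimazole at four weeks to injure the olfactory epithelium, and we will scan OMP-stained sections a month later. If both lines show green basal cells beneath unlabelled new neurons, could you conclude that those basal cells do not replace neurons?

Both lines reveal descendants by the same means, so they would overlook the same ones. The reporter is their common hook, and their agreement, like that of related clones, could mislead you into dismissing productive stem cells.

In uninjured postnatal tissue, CAG-CAT-EGFP can label neighbours but not receptor neurons with either driver, whereas P0-Cre with ROSA26-lacZ labels some. Evidence across laboratories is mixed, and regeneration needs its own check. Run ROSA26-lacZ in parallel, and confirm that each reporter recombines when your Cre acts. Injure germline-recombined controls too, and accept a negative only if nearly all their regenerated neurons are labelled a month later.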